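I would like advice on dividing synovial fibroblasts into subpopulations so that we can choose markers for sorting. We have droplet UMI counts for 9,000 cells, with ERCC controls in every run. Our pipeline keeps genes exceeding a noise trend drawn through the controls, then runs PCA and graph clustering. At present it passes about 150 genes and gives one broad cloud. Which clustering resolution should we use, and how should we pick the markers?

Revisit gene selection before touching the resolution, because clustering cannot use differences that were filtered away. In droplets, ERCCs may be much noisier than cellular transcripts, whose technical variance is close to Poisson at a given depth. Your trend may therefore be rejecting well-expressed genes that would make good markers. Refitting it to the fibroblast genes would absorb biological signal.

Strip out the controls and recount each cell's total, N_i. From each gene's counts k_i across n cells, obtain the pooled fraction M = Σk_i/ΣN_i, followed by V = ΣN_i(k_i/N_i − M)²/(n − 1), without log transformation. Take V = M as the noise floor. Generate null V/M scores by repeatedly sampling Poisson(N_i × M), apply a 5% false discovery rate, and favour the largest surviving ratios.

This floor has not held equally well in all hands, so verify that your low-expression genes sit near it.

Now rerun PCA and choose a resolution whose clusters survive resampling. Look for surface genes distinguishing those clusters and confirm them by staining. If one cloud persists, the cells may form a continuum.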